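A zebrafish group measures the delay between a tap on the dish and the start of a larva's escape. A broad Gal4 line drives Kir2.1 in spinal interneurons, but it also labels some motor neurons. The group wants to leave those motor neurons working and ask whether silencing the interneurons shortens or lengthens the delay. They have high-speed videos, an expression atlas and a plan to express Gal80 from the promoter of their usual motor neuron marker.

Begin with one motor neuron. Let G be its supply of Gal4, and let R be the amount of Gal4 that its Gal80 can block. In a simplified picture with tight binding, the activity left over is

A = max(0, G − R).

The driver sets G. A separate promoter fragment, at its own insertion site, sets R. Expression of the native marker gene guarantees nothing about whether R reaches G. Wherever it falls short, the cell still makes Kir2.1.

The measured change in delay then mixes the interneuron effect with any effect of weakened motor neurons. If the latter slows the response, it could conceal a real acceleration. The model gives no size for this error.

Protection requires only that R be at least G in each relevant cell. It follows that a co-expressed gene's promoter may outperform the defining marker's. In flies, for instance, bursicon Gal80 lines suppress MIP-Gal4 in the CCAP neurons of abdominal neuromeres 1–4 more fully than CCAP-Gal80 does. That ranking is qualitative and larval, so fish promoters need their own checks.

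1. List the genes expressed by the motor neurons at each spinal level, and identify the cells that matter most for escape.
2. Consider Gal80 constructs for all those genes. Because G depends on the driver, favor any known to suppress this particular Gal4 line.
3. Map what each candidate misses, since R is zero there. Two constructs may fill the gaps, but validate them together.
4. Make A visible by combining each candidate with the driver and a membrane GFP reporter. At the testing age, require marker-positive, GFP-negative motor neurons at every relevant level, with GFP retained in the interneurons.
5. Measure the delay with each Gal80, without Gal80 and in parental controls. Read differences beside the images, since either leakage or coverage could explain them. A larva that escapes may still have A above zero.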